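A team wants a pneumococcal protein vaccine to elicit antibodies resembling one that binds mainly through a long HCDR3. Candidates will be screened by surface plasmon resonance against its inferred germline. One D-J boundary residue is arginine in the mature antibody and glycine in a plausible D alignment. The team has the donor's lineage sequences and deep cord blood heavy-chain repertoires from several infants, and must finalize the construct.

**1. Most people would first build a lineage tree. Why does that fall short?**

A tree estimates one person's recombination event, whereas the screen should represent precursors common among recipients. Trimming, nucleotide addition and the J contribution may make a third residue commonest. Defaulting to arginine may exaggerate binding.

**2. How should the residue be chosen?**

Let the unexposed repertoires decide. Revert clearly templated D and J residues, then write a pattern from the D motif to the anchored HCDR3 end, with spacing intact and a wildcard at the disputed site. Accept germline or mature residues at mutated D positions and any V-D junction. Search the antibody's own length first, widening if necessary. Count clonotypes once per infant and calculate count divided by total matches for all twenty amino acids. Take the highest, whatever it does to affinity.

**3. How far can the answer be trusted?**

It should recur in independent clonotypes and infants, and hold when each infant is omitted. Report sparse or nearly tied counts as uncertain. Better human priming is unproven, so test promising candidates against diverse natural junctions.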